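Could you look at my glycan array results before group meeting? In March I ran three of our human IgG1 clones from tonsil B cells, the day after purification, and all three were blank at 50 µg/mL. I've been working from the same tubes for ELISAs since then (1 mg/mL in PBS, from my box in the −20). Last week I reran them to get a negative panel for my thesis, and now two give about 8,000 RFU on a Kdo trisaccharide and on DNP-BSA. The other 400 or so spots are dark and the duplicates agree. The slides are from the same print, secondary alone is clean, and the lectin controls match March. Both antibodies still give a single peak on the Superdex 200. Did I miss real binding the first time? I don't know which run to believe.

I'd believe March. My best bet is that repeated freezing and thawing in plain PBS has made a fraction of those two antibodies sticky. DNP-BSA and Kdo are both prone to binding freeze-damaged IgG, so the artifact can look selective, with every other spot dark. A single Superdex peak doesn't exclude this, since altered monomer or trace aggregate can give a strong array signal.

Microbial contamination of well-used tubes is less likely, and a fresh prep fixes that too. To check, run these on one slide at 50 µg/mL with the March scanner settings:

- Run fresh, never-frozen antibody, re-expressing if necessary. A blank confirms March.
- Put some of that prep through five to ten freeze-thaws in plain PBS. If the spots appear, you have your cause.
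- Include the old tubes before and after spinning at 16,000 g for ten minutes. A drop implicates particles, although no change leaves damage possible.

If fresh material also binds, confirm it by titration and soluble Kdo competition before calling it specific.

At group meeting, say that all three were negative when fresh and two gained reactivity after storage, with the cause still to be tested. Use fresh material for the thesis panel, and recheck any important ELISA positives from those tubes. From now on, keep a sterile working stock at 4 °C and single-use aliquots at −80 °C. Measure the concentration and add a stabilizer before the first freeze, either 0.2 M trehalose (one volume of 1 M to four of antibody) or 1% BSA, and correct for the dilution. Trehalose is better if you'll need A280, SEC or labeling later. Both limit freezing damage, but don't expect them to rescue the old tubes.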